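A doubled phosphorylated-to-total ratio invites the conclusion that phosphorylated protein has doubled. But cells given CHIR99021 can lose some of the enzyme GSK3β, by an unexplained route, and halving the total would produce that ratio by itself.

Likewise, a bat may appear seldom torpid when its skin is judged against its temperature at departure. In cold places it can leave the roost with cool skin, dragging the threshold down. Both apparent findings originate in the standard of comparison.

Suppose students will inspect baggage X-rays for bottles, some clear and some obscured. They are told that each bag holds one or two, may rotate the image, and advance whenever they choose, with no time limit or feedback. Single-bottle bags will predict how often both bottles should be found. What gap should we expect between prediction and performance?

This standard is also open to influence, and any change in it will be credited to the thing compared. Single-bottle accuracy is our total enzyme or departure temperature. In timed letter searches without feedback, promising a target prolongs the hunt for the first, raising the baseline without improving double finds. Suspect an exaggerated gap here too, wrongly blamed on distraction by the first bottle, although untimed search remains untested.

Leave open that a bag contains nothing: announce "zero, one or two bottles" and allow it to be cleared unmarked. To settle the suspicion, pilot both wordings in separate groups. Inflation should appear under the promise as higher single-bottle accuracy and longer searches before a miss, with similar rates of finding both.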